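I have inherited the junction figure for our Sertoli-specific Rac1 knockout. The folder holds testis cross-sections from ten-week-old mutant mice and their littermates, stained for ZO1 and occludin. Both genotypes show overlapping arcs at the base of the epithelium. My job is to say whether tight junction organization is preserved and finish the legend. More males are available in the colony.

Those arcs establish basal position only. A shredded mesh cut edge-on can give the same picture, so I cannot claim even grossly normal organization. I need to tease out fresh tubules, stain them whole for ZO1, and collect confocal stacks through the junctional layer from the surface. I will project only the near wall, because the far wall could mask gaps, and look for continuous borders or fragments in several regions per mouse. Littermate tubules processed alongside must show a connected network, or I should suspect my handling. The legend can wait.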